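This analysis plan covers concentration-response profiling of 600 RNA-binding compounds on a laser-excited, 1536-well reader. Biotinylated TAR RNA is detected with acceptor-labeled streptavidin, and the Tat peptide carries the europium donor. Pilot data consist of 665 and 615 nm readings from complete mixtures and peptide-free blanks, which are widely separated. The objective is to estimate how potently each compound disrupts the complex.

Curve fitting will wait until specificity is established, because streptavidin can produce bright, poorly displaceable signal even with biotin on the RNA. Active compounds would then appear weak. Labeled bulge-deleted TAR and arginine-substituted Tat must each lower the 665/615 ratio toward the blank. Unlabeled wild-type partners must compete, and unlabeled mutants must not. These checks will use our own buffer, since behavior across conditions is uncertain. Failure will trigger a switch to FLAG-Tat, europium anti-FLAG and short Cy5-TAR, followed by the same checks. Brightness will not override these criteria.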